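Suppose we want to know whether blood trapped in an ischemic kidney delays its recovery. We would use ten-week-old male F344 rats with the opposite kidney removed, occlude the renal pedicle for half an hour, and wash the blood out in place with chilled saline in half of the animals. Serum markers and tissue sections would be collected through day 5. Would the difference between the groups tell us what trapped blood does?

Start from what each rat experiences. Both groups lose blood flow, but the washed kidney also undergoes vessel cutting and repair, perfusion pressure, cooling and exposure to a fluid. The measured difference is the combined result of all these and blood removal.

Reading it as the effect of blood requires assuming that everything else is harmless, and that assumption is unsafe. A cold saline flush with 30 minutes of ischemia gives more necrosis and slower recovery than clamping alone, lasting to about day 5. You could wrongly conclude that trapped blood is beneficial.

Now remove the differences one at a time. An unflushed group with the same incision and repair accounts for surgery, which may explain part of the gap. A second fluid, delivered identically, reveals the fluid's role. Histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C gives a smaller urea rise than saline over the first three days, making it the default, though it cannot be assumed to beat no flush. Because results differ between labs, check these contrasts yourself in one experiment with five groups: sham, clamp only, unflushed surgery, 4 °C saline and 4 °C HTK. Hold ischemia time and flush pressure constant wherever they apply.

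Next, derive the group size. Assuming roughly normal values with a shared standard deviation s, a difference of means has standard error s√(2/n). For 80% power at a two-sided α of 0.05, the true difference d must span 2.8 standard errors. Solving, with a small-sample allowance, gives n ≈ 16(s/d)² + 1. Use day 1 pilot values and add animals for losses.

Collect creatinine and urea at baseline and on days 1, 3 and 5, with blinded necrosis scores on days 3 and 5. Shams should stay normal, and clamp-only rats should be recovering by day 3. If all three groups with vessel repair trail clamping, inspect the surgery. Saline is acceptable only if it matches both HTK and unflushed surgery within narrow confidence intervals.

Wash out with cold HTK, and report its difference from unflushed surgery as the effect of the whole flush, since blood removal is only one part of it.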